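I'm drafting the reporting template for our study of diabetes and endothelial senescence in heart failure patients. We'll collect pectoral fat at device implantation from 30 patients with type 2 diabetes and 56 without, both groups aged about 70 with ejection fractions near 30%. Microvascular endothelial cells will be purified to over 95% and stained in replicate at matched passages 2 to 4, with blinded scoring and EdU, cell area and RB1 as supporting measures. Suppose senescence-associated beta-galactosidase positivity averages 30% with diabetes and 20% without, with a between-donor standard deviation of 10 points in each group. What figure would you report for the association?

The final number is the fraction of cultured endothelial cells that stain, so those cells need following from the fat to the slide. At the source, both groups are elderly and have heart failure, and the comparator cells will already include senescent ones. That would conceal a diabetes effect if staining were near its ceiling, but 20% leaves ample room. The shared background is also appropriate, because the question is what accompanies diabetes among patients with heart failure.

During digestion, purification and expansion, some senescent cells will be lost or outgrown, while others will arise in culture. The percentages therefore need not equal those in the tissue. This limits the claim to cultured cells, but both groups undergo the same handling and are compared at matched passage, so it does not invalidate that comparison. Contaminating cells make up less than 5% and could not produce a ten-point gap even if they all stained in one group and none did in the other.

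At staining, beta-galactosidase can also reflect confluence or lysosomal expansion. To explain the gap, that would have to differ systematically by diabetes status, and nothing suggests it does. Staining at similar subconfluent density, with concordant EdU, area and RB1 results, would support the senescence interpretation.

Replicates then collapse to one value per donor. The standard error of the difference is 10 × √(1/30 + 1/56), or 2.26 points, and with 84 degrees of freedom the 95% margin is about 4.5 points.

The figure to report is an unadjusted difference of 10 percentage points (95% confidence interval 5.5 to 14.5; p < 0.001), with 30% versus 20% positivity in cultured microvascular endothelial cells from heart failure patients with and without diabetes. The 1.5-fold ratio or standardized difference of 1.0 can accompany it.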